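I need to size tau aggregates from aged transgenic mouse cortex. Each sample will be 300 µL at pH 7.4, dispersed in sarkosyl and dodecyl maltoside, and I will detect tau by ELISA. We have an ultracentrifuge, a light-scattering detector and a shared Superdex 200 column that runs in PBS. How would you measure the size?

On that column, your aggregates would travel away from the additives that disperse them. Particles left without such protection can stick to a matrix, and anything held back looks small. Your tau might lag until the detergent arrives, so that large assemblies pass for oligomers.

For tau this is only a suspicion. Detergent-treated prions can elute near BSA despite being much larger, apparently adsorbing until micelles free them, and even there labs' findings are mixed. Their true size also varies, being mostly large in late disease and sometimes small earlier, so check each tau preparation.

I would use sucrose velocity gradients, one containing detergent, with monomer and size standards. Match the sample's density to the top layer to avoid reaggregation at an interface. Small oligomers should remain near the top. If you also use the column, inject detergent alone, since micelles can dominate scattering, and report the sedimentation bound wherever the methods conflict.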